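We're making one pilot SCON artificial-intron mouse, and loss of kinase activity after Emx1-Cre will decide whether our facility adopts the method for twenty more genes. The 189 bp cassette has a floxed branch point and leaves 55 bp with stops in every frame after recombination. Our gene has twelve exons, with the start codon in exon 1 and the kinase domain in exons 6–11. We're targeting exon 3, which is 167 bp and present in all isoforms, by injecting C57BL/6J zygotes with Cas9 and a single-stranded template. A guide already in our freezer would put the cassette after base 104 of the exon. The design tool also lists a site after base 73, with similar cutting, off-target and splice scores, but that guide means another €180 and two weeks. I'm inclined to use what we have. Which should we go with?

With similar cutting, off-target and splice scores, the freezer guide wins unless the position itself matters. Inserting after base 104 splits the exon into 104 and 63 bp, while inserting after base 73 gives 73 and 94 bp. Could 63 bp be too short to splice properly before Cre? Many ordinary exons are that size, so I would not reject it for that. Both sites also affect every isoform and put the stops well upstream of the kinase domain, where nonsense-mediated decay is plausible.

After Cre, retaining the remnant gives a 222 bp exon. That is a multiple of three, but the stops terminate translation at either site. Skipping all of exon 3 removes 167 bases and shifts the frame, so that outcome is also fine.

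However, Cre removes the branch point while leaving the cassette's splice donor. The downstream piece of exon 3 loses its working acceptor, but the upstream piece could still be recognised as an exon and joined directly to exon 4, although labs report mixed results on whether this happens. That would discard the stops along with the downstream piece. With your existing guide, the message would lose 63 bases and stay in frame, encoding a protein just 21 residues shorter with its whole kinase domain. With the other guide, it would lose 94 bases and shift frame.

I cannot tell how often that splice would occur in cortex, or whether the shortened protein would be active. But only the freezer guide leaves this route open, and residual activity could lead you to reject the method for twenty genes after months of breeding. Against that, €180 and two weeks is little.

Order the guide for the site after base 73. I am confident it is the safer design, even though the other might have worked.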